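A cloudy bacterial suspension can sit unchanged for an hour with a weakened wall-digesting enzyme, then clear rapidly, possibly because damage must accumulate. A run just long enough for the normal enzyme records the variant as dead.

Stimulated horse blood gives its strongest burst of white-cell oxidants after nearly an hour, for unknown reasons. A recording timed for pig blood stops during the rise and understates it. In each case, observation ends before the response does.

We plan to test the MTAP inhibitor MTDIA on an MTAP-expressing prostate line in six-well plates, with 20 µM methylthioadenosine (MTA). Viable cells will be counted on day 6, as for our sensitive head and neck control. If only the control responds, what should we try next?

That endpoint comes from a different, faster subject, and anything still in its lag will read as negative. Our control corresponds to the normal enzyme. The prostate line could be the sluggish variant, and replacing it might throw away a good model.

Try longer exposure first. Such lines can ignore low doses for six days yet have nanomolar IC50s at twelve, perhaps compensating at first by making more MTAP.

1. Repeat for at least twelve days, keeping the MTA and including doses down to 1 nM.
2. Replace medium and both compounds every other day.
3. Every fourth day, count against MTA-only controls and replate into larger vessels.
4. Extend while the IC50 falls, and call the line unresponsive only if every curve is flat.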